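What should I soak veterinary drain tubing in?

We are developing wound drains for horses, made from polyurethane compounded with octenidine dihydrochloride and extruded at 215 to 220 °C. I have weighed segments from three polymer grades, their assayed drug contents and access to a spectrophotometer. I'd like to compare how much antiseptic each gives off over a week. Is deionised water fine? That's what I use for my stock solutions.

Best answer: Start with 2 wt% Tween 20. Your stock powder never went through the extruder, where octenidine can become poorly water-soluble while staying antimicrobial. Water could therefore make all three grades look as though they release almost nothing.

Heat some powder for your extrusion time and temperature, then measure its solubility in the Tween solution at 37 °C. Give each segment at least three times the volume needed to dissolve its whole load at that solubility.

The evidence is slim and concerns PLA-based prints, so keep a water comparison. Expect surfactant to overstate delivery in the horse.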